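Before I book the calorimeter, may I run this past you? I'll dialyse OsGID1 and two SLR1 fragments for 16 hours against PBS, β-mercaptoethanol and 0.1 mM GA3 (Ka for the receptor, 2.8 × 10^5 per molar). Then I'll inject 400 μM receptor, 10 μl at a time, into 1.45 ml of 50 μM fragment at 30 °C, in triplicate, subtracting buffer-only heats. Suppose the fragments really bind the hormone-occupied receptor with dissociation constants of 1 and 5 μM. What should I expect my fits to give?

Let's imagine we get clean blanks and tidy replicates but the wrong affinities. What would those controls miss? The main candidate is receptor lacking hormone, since 400 μM receptor seems to outnumber 100 μM GA3.

However, dialysis sets the free concentration, and the receptor keeps drawing hormone from the bath until it is loaded. Our Ka corresponds to a Kd of 3.6 μM, so occupancy is 100/103.6, or about 97%. With an ordinary large bath, 16 hours should suffice. Free GA3 also matches between syringe and cell, so injection doesn't unload the receptor. The empty fraction weakens apparent binding by only about 4%, and even halving free GA3 would leave 93% occupancy.

Could we instead be fitting poorly defined curves? With 50 μM fragment, our c values are 50 and 10, both workable. Each injection delivers 4 nmol against 72.5 nmol in the cell, so we reach equivalence around injection 18 or 19. About 28 to 30 injections take us to a molar ratio near 1.7, enough to fit both, although the weaker fragment won't fully plateau.

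We should therefore get dissociation constants close to 1 and 5 μM, preserving the fivefold difference, with stoichiometries near one for fully active proteins binding one-to-one. Go ahead and book it.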